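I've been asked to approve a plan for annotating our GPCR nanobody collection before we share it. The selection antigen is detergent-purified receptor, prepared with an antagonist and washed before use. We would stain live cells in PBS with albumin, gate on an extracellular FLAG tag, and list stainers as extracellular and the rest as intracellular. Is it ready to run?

The obvious worry is poor surface expression, but the FLAG gate takes care of that. What bothers me is that we'd draw a conclusion from silence, in a mixture lacking something used to prepare the target. When a neighbouring component adds contacts or steadies a shape, leaving it out can make true partners look like strangers.

Yeast two-hybrid tests of protein binding have this trouble. Cutting off a protein's membrane anchor can erase real interactions, possibly because the anchor helps form the binding surface.

Our missing piece would be the antagonist, and our error would be to send colleagues extracellular binders labelled as intracellular. Washing the antigen doesn't protect us. Nanobodies selected on nominally empty receptor can bind cells only when a particular ligand is present, though why selection yields them is unsettled.

I'll ask for a revision. Every clone gets vehicle, our exact antagonist, an agonist and two structurally different antagonists, each with receptor-negative controls. Cells get 10 µM ligand for 30 minutes at 4°C, then an equal volume of nanobody to reach 250 nM for an hour. Ligand stays saturating through acquisition. The catalogue will say ligand-independent, ligand-blocked or ligand-dependent, and complete negatives will stay unassigned pending a permeabilized stain.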